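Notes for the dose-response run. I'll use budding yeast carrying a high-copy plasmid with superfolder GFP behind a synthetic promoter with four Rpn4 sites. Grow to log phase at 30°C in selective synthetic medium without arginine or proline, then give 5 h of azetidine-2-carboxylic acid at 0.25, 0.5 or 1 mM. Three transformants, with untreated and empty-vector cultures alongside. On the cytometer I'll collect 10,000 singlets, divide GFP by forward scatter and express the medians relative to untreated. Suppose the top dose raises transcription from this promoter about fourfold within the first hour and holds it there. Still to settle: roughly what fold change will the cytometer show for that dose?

The obvious reading is that GFP follows transcription, moving towards fourfold with a lag. Superfolder GFP is stable, so the old pool is replaced mainly through growth. With a doubling time of roughly 2 to 2.5 h, and about 4 h of effective induction after allowing for the rise in transcription and chromophore maturation, the signal should cover 65 to 75% of the distance from one to four. That gives about threefold.

What could undo this is that azetidine-2-carboxylic acid replaces proline in all new proteins, including the reporter. GFP has about ten prolines, and there is no proline in the medium to compete. To erase most of the response, though, the analogue would have to leave most new GFP dark or cut its synthesis far more than that of other proteins. The cells still make their own proline, so substitution will be partial, and superfolder GFP was selected to fold despite destabilising changes. Some loss is plausible, but as a rough illustration, losing a fifth of the new GFP would only move the result from 3.1 to about 2.5.

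The top dose will probably also slow translation and growth. These partly offset each other, because less GFP is made but it is also diluted less, leaving a slower approach to a similar plateau. Dividing by forward scatter approximately corrects for any cell enlargement. I'll record the optical density at the start and end so that I know how many doublings occurred.

The obvious reading holds, with these effects tending to trim the number modestly. At 1 mM, I expect a clear increase of roughly threefold over untreated, probably between 2 and 3.5, after subtracting the empty-vector background.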